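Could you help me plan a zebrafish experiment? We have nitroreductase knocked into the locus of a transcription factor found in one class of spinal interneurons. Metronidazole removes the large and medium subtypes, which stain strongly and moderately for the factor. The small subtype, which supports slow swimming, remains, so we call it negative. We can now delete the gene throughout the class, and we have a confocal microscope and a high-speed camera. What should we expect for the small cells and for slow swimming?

Most people would first predict no effect, confirm that mutants can swim slowly, and stop. But metronidazole kills only cells with enough nitroreductase, so it turns graded expression into a verdict of alive or dead. Your survivors may express the factor weakly and still depend on it.

1. Measure expression first, because everything else rests on it. Identify small cells in unablated controls by backfilling or an independent marker. Perform fluorescent in situ hybridization and record each cell's mean intensity minus background. Check specificity in mutants with a probe against the deleted region. If a sensitive assay finds nothing, expect no direct effect.

2. Rank the subtypes by signal and list the traits that follow that order. If the small cells express the gene and size tracks expression, predict that all three subtypes shrink. The small cells can fall below their own normal range, although the subtypes will probably stay recognizable and some traits may not move.

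3. Trace cells at matched segments and dorsoventral positions in mutants and siblings. Check whether changes are greatest where normal expression is highest. Confirm identity by axon path and markers before dismissing unusually tiny cells as mislabeled.

4. Measure the quality of slow swimming, including tail-beat regularity and distance per bout, alongside overall activity. Expect fish that still swim slowly but do it less well, which a pass-or-fail score would miss.

5. Count each subtype per segment to separate altered cells from missing ones.

This reasoning extends from limited evidence on one mouse factor, and sublethal expression is an inferred explanation for survival. Use it for direction, and run a pilot clutch to estimate magnitude. Since your deletion covers the whole class, assigning an effect to gene loss in the small cells will require a deletion restricted to them.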